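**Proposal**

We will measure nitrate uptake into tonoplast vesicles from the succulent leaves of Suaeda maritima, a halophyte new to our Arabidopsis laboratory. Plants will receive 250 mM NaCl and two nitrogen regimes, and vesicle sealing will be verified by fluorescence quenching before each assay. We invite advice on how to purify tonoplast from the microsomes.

**Review**

Leaky vesicles are the standard criticism, and the quenching test answers it. The open issue is the move to an unfamiliar organism, where it will be tempting to keep familiar settings. Those settings describe the old subject and bias expectations toward it. Behavioural researchers meet this when they expect nursing mice to bury marbles like other mice: mothers with pups bury almost none, leaving no drug-induced decrease to detect.

The equivalent expectation here is that tonoplast floats on 22% sucrose. In another succulent halophyte, Salicornia bigelovii, shoot tonoplast bands at an estimated 26–31% (1.11–1.13 g/mL). Suaeda may or may not match it, but if so, most of the transport activity would be discarded.

Please do not assume that the lightest membrane is tonoplast. Begin with a continuous 20–45% gradient for each regime, spun at 100,000 × g for 14 hours at 4°C. Assay twelve fractions for density, chlorophyll, and bafilomycin- and vanadate-sensitive ATPase. Choose preparative steps that straddle the bafilomycin-sensitive peak, and harvest between them.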